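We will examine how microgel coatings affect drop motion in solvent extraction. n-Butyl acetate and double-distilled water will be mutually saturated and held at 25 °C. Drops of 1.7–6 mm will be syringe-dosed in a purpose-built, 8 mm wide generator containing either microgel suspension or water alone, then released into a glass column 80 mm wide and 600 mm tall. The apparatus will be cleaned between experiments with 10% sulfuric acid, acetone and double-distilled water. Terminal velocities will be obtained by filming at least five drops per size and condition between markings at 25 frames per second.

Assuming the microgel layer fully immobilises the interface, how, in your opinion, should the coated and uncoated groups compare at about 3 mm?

The comparison rests on internal circulation. A clean butyl acetate drop has a mobile surface, which lowers drag, whereas a fully immobilised drop behaves like a rigid sphere. At 3 mm, with a density difference of about 120 kg/m³ and an interfacial tension near 14 mN/m, the Eötvös number is roughly 0.8. Drops should be only mildly deformed and below the size at which oscillation obscures the effect of mobility.

Could the apparatus or trace contaminants distort this? Both groups pass through the same generator, and its confinement ends on release. In the column, the drop spans under 4% of the width, so wall drag is negligible. Contaminants would slow the uncoated drops and narrow the gap, but erasing it would require them to immobilise nearly the whole surface. That is unlikely with double-distilled water and acid and acetone cleaning between runs, and the water-only drops would reveal it by rising at the rigid-sphere speed. Mutual saturation also removes mass transfer as a source of interfacial flow. With each drop taking several seconds to rise, 25 frames per second resolves the expected difference easily.

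The coated drops should therefore rise distinctly more slowly. As rough estimates, I expect about 80 mm/s, close to the rigid-sphere value, against 110–120 mm/s for the uncoated drops, a reduction of around 30%.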